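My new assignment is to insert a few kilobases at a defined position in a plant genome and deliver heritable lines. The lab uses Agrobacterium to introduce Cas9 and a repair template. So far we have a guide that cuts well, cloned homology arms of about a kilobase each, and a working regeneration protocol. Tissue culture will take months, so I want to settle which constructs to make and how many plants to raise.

The donor deserves my attention first, because a plain promoterless one may yield no stable lines. Adding U6 can help severalfold, but the obvious spot, ahead of the left arm, may give nothing even where the other end works. I must try both before changing promoter class. Polymerase III may stop early, but opening the duplex may not require a full transcript.

1. I will make three matched donors. One has no promoter, one has U6 outside the left arm reading forward, and one has U6 outside the right arm reading backward. Guide sites will flank each whole module to release it from the T-DNA.
2. I will infiltrate leaves using identical nuclease and guides and an intron-containing, in-frame reporter. At two days, I will divide each activity by the promoterless value, in at least three independent experiments.
3. I will advance the best donor and record any null as applying only to that position and orientation. If I cannot screen, I will take the right-end reverse design.
4. I will consider staggered-cutting vCas9 and tethering. Tethering needs piggyBac terminal repeats around the donor and integration-defective piggyBac transposase on the Cas9 C-terminus, since an N-terminal fusion cuts poorly. I should not expect the gains to multiply.
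5. For a 95% chance of at least one event at frequency p, I need ln(0.05)/ln(1−p) regenerants. That means about 100 if I assume 3%, or 32 if the combined system reaches 9%.
6. I will sequence both junctions from outside the arms, then check full-length insertion and segregation in progeny.

Support for the right end is narrow, and position has not been separated from orientation, so my locus could differ. The mechanism is also unproven. Before crediting transcription, I would need an inactive-promoter control.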